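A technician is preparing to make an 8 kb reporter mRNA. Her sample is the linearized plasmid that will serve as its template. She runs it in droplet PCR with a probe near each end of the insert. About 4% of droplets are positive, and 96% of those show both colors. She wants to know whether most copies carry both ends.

**1. What is the usual reading, and when does it fail?**
Single-color droplets are read as fragments. With RNA, one-step or two-step reverse transcription can miss a region, making intact molecules look broken. Labs' results vary, so either needs checking on RNA of known integrity.

**2. Does that apply here?**
No. Her plasmid is DNA and is never reverse transcribed.

**3. What should she conclude?**
Most copies carry both ends. Chance sharing is rare at this occupancy, and a few percent of partial patterns is normal for full-length DNA.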